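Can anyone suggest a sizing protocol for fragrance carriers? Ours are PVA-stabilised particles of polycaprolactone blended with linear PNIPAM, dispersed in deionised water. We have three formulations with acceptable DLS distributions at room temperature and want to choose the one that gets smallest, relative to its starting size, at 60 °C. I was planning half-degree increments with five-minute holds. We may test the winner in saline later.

Your schedule could make all three look inert. Particles containing uncrosslinked PNIPAM have no single hot size, because the result depends on how fast they pass through roughly 32–35 °C. Creeping upward can conceal almost the whole reduction, and extra time in water is unlikely to bring it back. Rank them with direct jumps instead.

1. Match their concentrations and record five measurements at 25 °C, roughly 10 seconds apart. Look for free polymer near 10–25 nm in the volume plot, as the intensity plot can miss it.
2. Drive each sample to 60 °C without stopping, at a common rate of around 10 °C/min or more. This matters most, so verify the rate in the cuvette.
3. After about 30 seconds, or longer if the values are drifting, collect another five measurements.
4. Bring it back to 25 °C and confirm recovery. Do three to five cycles.
5. Calculate the percentage reduction as 100 × (1 − hot diameter/cold diameter). Always quote the rate, weighting, medium and time since heating.
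6. Locate the transition separately, measuring at every degree from 30 to 36 °C and then at 38, 40 and 60 °C. This will probably finish at a larger diameter. Its effective rate is the increment divided by the combined ramping, holding and reading time.
7. Where the two runs differ, use continuous ramps between 0.1 °C/min and your top speed, starting each from 25 °C. Fit your own coefficients in hot diameter = a − b·log₁₀(rate).

That relationship has little support beyond one PLGA blend, so your ramps will show whether it suits polycaprolactone. Formulations low in PVA may barely respond even to a jump.

In saline, hot PNIPAM can clump for hours and may not redisperse readily on cooling. How these blends behave in salt is unestablished, so measure promptly alongside a water control.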